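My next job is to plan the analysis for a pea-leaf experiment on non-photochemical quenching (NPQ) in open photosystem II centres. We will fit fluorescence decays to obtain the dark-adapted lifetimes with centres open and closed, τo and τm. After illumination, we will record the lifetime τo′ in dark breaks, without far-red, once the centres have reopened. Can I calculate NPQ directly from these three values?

I would be wary if this were an intensity reading under built-in far-red. That light can raise the measuring beam's output, exaggerating Fo′ and hiding some quenching, which is the reason for toggling it on a blank and an inert standard.

Here, though, the breaks contain no far-red, and I am comparing decay times, which do not scale with the beam as signal amplitudes do. There is no intensity step for me to remove. I'll use the fitted lifetimes as they stand and calculate open-centre NPQ as (τo/τo′ − 1) × τm/τo.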